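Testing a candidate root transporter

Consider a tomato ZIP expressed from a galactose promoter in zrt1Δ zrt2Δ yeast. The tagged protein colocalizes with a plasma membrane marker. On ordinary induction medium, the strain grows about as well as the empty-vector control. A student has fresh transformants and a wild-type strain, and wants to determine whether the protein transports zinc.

The usual first choice is low-zinc complementation, and here it is correct. Rescue by the permeant chelator TPEN becomes relevant when an ER or Golgi ZIP slows growth, apparently by releasing too much zinc into the cytosol. This protein sits at the cell surface, where it should replace the missing uptake system. Spot serial dilutions of the ZIP, vector and wild-type strains on zinc-limited galactose medium, with a zinc-replete plate to confirm equal loading. Better growth than the vector under limitation supports zinc uptake.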